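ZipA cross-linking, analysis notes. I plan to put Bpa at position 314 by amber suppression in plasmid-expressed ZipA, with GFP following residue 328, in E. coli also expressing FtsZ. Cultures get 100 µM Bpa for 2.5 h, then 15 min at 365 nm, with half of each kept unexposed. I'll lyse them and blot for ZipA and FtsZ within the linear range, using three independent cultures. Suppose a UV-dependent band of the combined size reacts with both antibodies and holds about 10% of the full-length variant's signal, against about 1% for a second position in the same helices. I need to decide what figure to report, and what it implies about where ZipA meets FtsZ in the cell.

The signal begins at the amber codon, where translation either inserts Bpa or stops. Terminated chains lack both Bpa and GFP, so they run well below the fusion, as does chromosomal ZipA. Neither enters a denominator restricted to the full-length variant. Here the tag helps, because untagged full-length and truncated proteins would differ by only 15 residues.

The tag might also force a contact with FtsZ. However, GFP has no particular affinity for FtsZ, and ZipA with C-terminal GFP localises normally to the division ring. Bpa reacts only within a few ångströms, so GFP would have to hold one particular surface against FtsZ. Both variants carry the same tag yet differ tenfold, making this unlikely.

During illumination, Bpa can capture FtsZ, react with something else or remain unreacted. Cross-links form before lysis and survive denaturation, while UV dependence, size and both antibodies identify the product. The larger adduct may transfer less efficiently, which would modestly lower the estimate but affect both positions alike. The yield therefore reflects photochemistry and capture over 15 minutes as well as binding.

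The figure to report is about 10% of full-length ZipA(314Bpa)-GFP cross-linked to FtsZ, against about 1% at the comparison position. It should come from the ZipA blot, as adduct divided by adduct plus free full-length fusion in the same lane. This supports residue 314 lying at or very near an FtsZ contact surface in cells under these expression conditions. It does not measure the fraction of ZipA bound or identify the FtsZ residues contacted.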